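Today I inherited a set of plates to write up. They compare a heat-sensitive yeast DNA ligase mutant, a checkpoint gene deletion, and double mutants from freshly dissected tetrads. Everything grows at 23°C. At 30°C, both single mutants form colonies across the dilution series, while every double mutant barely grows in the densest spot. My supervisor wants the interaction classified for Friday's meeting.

Had these doubles grown unexpectedly well, I would have blotted for ligase after a heat shift, since such strains can regain the unstable protein, possibly through suppressors. That problem pushes growth upward, though. These doubles all grow far worse than either parent, which regained ligase would not explain. The usual reading holds. I will express growth at 30°C relative to wild type, confirm that the doubles fall below the product of the two single-mutant values, and report a negative interaction.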